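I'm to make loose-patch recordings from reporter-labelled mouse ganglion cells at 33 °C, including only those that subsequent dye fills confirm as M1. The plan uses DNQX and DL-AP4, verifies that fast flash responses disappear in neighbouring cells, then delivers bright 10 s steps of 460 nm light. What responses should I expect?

Most people would worry about leftover rod and cone input, but the flash check covers that. I'm more interested in the gap between what I want, photosensitivity, and what I score, spiking, since an effect can be real yet too small to produce its consequence. Drugs can reduce Theileria parasites without slowing host-cell growth, possibly because enough parasites remain.

Blockade can similarly hide ganglion cells, probably those with melanopsin currents too weak to fire them. Labs differ on this, so in an all-type survey I'd check by adding a cone-matched spectral test before drugs and accepting either result.

But my cells will all be M1, whose large intrinsic currents are well known to drive spikes without synaptic help. I'll use blockade as planned, with steps 90 s apart, and compare firing with the preceding baseline. I expect clear responses, often continuing after the light goes off.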